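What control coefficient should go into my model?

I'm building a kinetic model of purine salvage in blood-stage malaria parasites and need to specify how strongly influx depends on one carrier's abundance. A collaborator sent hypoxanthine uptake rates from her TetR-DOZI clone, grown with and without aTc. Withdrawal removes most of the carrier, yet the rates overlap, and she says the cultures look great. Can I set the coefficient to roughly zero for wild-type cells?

Those rates cannot justify zero, because both cultures may already transport poorly. A tag, selection or incomplete rescue by aTc can cause a shared defect that cancels in their ratio, and good growth won't exclude it. Ask for absolute uptake per cell from the clone and its stage-matched, unmodified parent, each with and without aTc. Divide each clone rate by the corresponding parental rate. If both ratios are near one, a small coefficient is reasonable. If both are low, your data never sampled normal function, so leave the wild-type coefficient undetermined.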